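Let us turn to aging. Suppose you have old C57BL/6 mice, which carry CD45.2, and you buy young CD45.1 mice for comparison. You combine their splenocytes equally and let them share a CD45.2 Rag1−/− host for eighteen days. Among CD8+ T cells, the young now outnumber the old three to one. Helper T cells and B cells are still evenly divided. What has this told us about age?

We cannot tell yet, because two young donors could give that picture. CD45.1 CD8+ cells can win two- to tenfold in such hosts while the other lineages tie, so those ties reassure us of nothing. Evidence for this bias is limited, so measure it yourself. Run young CD45.2 cells against the same competitors in parallel, with everything else matched. Take log2 of each recipient's CD8+ CD45.2/CD45.1 ratio after dividing by the input ratio. Then subtract the young group's average from the old group's. That difference estimates what age does.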